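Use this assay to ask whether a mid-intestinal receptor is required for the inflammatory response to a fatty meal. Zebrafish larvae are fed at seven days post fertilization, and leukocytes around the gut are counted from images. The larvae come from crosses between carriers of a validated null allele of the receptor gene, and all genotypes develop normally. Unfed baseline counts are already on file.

Week-old larvae pose a delivery problem when gene suppression depends on egg-injected morpholino, which fades. Immersion in 20 µM oligo, from 24 hours before feeding onward, then offers partial mid-intestinal knockdown. Here the inherited null allele is permanent, so run the standard comparison.

1. Feed siblings together, so that conditions match, and keep some unfed for baselines.
2. Check intake, because poor feeding can mimic protection.
3. Count leukocytes before genotyping, to avoid bias.
4. Compare homozygous mutants with wild-type siblings, since this directly tests complete loss.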